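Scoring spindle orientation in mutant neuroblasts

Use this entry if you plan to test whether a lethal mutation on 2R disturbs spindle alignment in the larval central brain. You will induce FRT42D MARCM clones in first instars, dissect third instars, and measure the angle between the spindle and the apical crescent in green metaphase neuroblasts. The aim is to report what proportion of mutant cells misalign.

1. Start with one GAL4 and two tub-GAL80 copies, both distal to FRT42D on the same arm. These neuroblasts commonly stop expressing intact GAL80, giving convincing green lineages that are still heterozygous. Doubling GAL80 curbs this in reporter lines, although complete suppression in MARCM is unproven.

2. Count central brain neuroblast clones in about 20 lobes apiece from shocked and unshocked siblings. Match age, food and rearing temperature, because background varies with conditions.

3. If unshocked clones are frequent, count shocked larvae that lack FLP. Leaky FLP can produce authentic clones, so the unshocked figure cannot simply be deducted.

4. Genotype clones independently of GAL4, especially those with aligned spindles. This step matters most, since heterozygous cells make penetrance look lower than it is. Stain for the gene product to identify doubtful clones. Where protein may persist, first try a GAL4-independent marker distal to the FRT on the GAL80 arm, which true clones lack.

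5. Report penetrance as verified mutant neuroblasts with misaligned spindles divided by all verified mutant neuroblasts scored.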